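Anyone applying brain conventions to a magnetic resonance spectrum of mouse lumbar spinal cord would label one peak myo-inositol, and would probably be mostly wrong. Glycine is abundant in that tissue and resonates at practically the same spot, so its signal is booked under the wrong name.

Microbiologists can miscount plasmids in a similar way. A large DNA circle stays at the top of a gel until an enzyme opens it, and may then settle exactly where a linear plasmid runs. In each case, one measurement merges two things, and only a different kind of evidence separates them.

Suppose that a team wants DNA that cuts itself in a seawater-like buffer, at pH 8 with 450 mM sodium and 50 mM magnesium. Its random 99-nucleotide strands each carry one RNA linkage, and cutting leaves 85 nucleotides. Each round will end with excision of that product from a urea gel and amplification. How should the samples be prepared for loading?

The product band is the peak with a ready-made name, and the unsuspected glycine is uncut DNA, balled up so that it runs too fast. Counting both exaggerates activity, and amplifying both can fill the pool with strands that cut nothing. As with the circular plasmid, where this intruder runs depends on how the sample is prepared.

Given salt, some guanine-rich strands fold within minutes of cooling and hold their shape even in a denaturing gel. The team should bind the magnesium with twofold EDTA, then remove salt by ethanol precipitation and a 70% ethanol wash. The DNA should be dissolved in salt-free 7 M urea with EDTA, heated at 90 °C for five minutes, and loaded without pause. Any emerging band should be extracted, reheated without salt and promptly rerun, and believed only if it still runs short.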